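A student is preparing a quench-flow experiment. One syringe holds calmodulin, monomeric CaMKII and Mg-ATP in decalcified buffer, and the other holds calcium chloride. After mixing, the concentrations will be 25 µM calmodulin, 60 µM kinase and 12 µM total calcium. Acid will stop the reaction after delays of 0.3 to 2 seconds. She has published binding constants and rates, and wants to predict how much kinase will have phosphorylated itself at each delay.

The mixture offers 100 µM of calcium sites to only 12 µM calcium, and it reacts for two seconds at most.

**Question 1. Can she calculate fully loaded calmodulin (CaM4) from the equilibrium Adair-Klotz equation and let that activate the kinase?**

No, because she could overpredict phosphorylation about a hundredfold or more. The likely reason is that both lobes are seldom full together. The N-lobe gains and loses calcium quickly, the C-lobe fills slowly, and scarce ions scatter over many molecules. Letting only CaM4 bind causes a severalfold underestimate, since calmodulin usually binds kinase before it finishes loading, but the equilibrium error swamps this.

**Question 2. What should she calculate instead?**

She should integrate mass-action equations for nine calmodulin states, with zero, one or two ions per lobe, each both free and kinase-bound. Calcium across all species must total 12 µM.

In each binding cycle, calcium's Kd on free calmodulin divided by its Kd on bound calmodulin must equal the kinase's Kd before loading divided by its Kd afterward. Fitting dissociation time courses splits this ratio between on and off rates.

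Calmodulin-bound subunits then pair and phosphorylate, at about 1 per second with CaM4 and 10 to 20 times slower with one full lobe. Loading each lobe's two ions together gives a cheaper four-state model that runs roughly 10–60% high.

**Question 3. How should she check the prediction?**

She should plot free calcium and every state, confirming that all CaM4 species together stay within 3 µM, a quarter of the calcium. She should then sample uncertain parameters and rank their partial rank correlations with output at each delay, watching pairing affinity and kinase affinity for calcium-free calmodulin. The error sizes above come from well-mixed monomer models and lack experimental validation, so she should compare both predictions with her quenched samples.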